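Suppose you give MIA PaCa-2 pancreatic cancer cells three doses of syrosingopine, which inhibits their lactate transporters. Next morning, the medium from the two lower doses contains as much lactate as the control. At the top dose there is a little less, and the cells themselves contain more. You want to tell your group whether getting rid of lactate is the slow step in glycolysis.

You may think that only the top dose worked. But picture a sink with a half-blocked drain: the water rises until outflow matches the tap again. Lactate can do the same. And your top dose? It may just have acidified the cytoplasm. A tenth of a pH unit can cost roughly a fifth of glycolysis.

So measure the drain. Track intracellular pH with a calibrated dye at every dose. Load with 30 mM lactate, then remove it quickly, keeping the drug present. Multiply the initial rate of pH rise by separately measured intrinsic buffering capacity. Divide by the product of internal proton and lactate concentrations, the latter being 30 mM × 10^(inside pH − loading pH). That is permeability.

Now plot sustained output, followed for about sixteen hours, against it. Flat means compensation. A proportional drop at unchanged intracellular pH supports export limitation.

Do check your own cells, because laboratories get different answers. Pancreatic lines tend to compensate, breast cancer and osteosarcoma output can stay down, and mouse T cells are slowed by lactate itself.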